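Glance at a pale Malassezia colony on Tween 80 agar and you might write "weak pigment producer". After all, you gave this yeast tryptophan, the starting material. But that strain may darken nicely on a more complete medium, possibly because it now has enough sulfur. The general point is that output reflects everything an organism is fed, including ingredients you weren't thinking about.

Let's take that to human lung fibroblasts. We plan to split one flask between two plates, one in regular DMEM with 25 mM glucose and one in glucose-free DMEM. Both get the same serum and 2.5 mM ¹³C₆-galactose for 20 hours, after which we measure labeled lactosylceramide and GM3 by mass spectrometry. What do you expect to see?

One plate has the starting material with much of its support removed, and a precursor is little use to cells that can't afford to build with it. That plate is our Tween agar, with glucose standing where sulfur may have stood. Taken alone, it could persuade you that normal cells have a sluggish pathway.

You might hope that undiluted tracer would make up for this. Reportedly it doesn't, though the evidence is only qualitative. Labeling is much lower without glucose, and with low glucose too, probably because synthesis falls.

So expect the regular plate to win, and keep 25 mM glucose for your labeling. Even there, the cells convert enough tracer to label both hexoses in over 70% of the labeled product, so set the instrument to collect M+12 as well as M+6.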